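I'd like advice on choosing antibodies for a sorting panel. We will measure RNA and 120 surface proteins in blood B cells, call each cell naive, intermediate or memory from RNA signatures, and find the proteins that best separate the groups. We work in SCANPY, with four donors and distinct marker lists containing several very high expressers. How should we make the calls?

Calling states means comparing indices assembled from different parts, and an index can reward characteristics of those parts that you never meant to measure. Some optical water indices rate one side of a wheat leaf wetter than the other, probably because they also register its anatomy.

Your indices could register sheer expression level. The list that gains most would recruit cells from neighboring states, and useful antibodies would seem to separate those mixed groups poorly.

The obvious tool, score_genes, has this weakness. Its binned controls are a poor match for high expressers, leaving each list its own offset, so taking the maximum can lump related states together however distinct the lists are.

Choose Adjusted Neighborhood Scoring. Combine the donors and rank genes by mean log-normalized expression. Drop markers in the top 50, then pair each of the rest with the run of 100 non-signature genes closest to its mean. Average the marker-minus-control differences per cell, check that each signature centers near zero, and call the highest.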